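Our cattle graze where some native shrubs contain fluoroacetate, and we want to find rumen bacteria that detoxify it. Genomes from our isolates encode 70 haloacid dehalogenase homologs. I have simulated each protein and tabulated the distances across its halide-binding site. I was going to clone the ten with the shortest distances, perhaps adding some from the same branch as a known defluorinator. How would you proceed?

I would put all 70 back in contention. Enzymes that cleave fluoroacetate overlap with those that cannot in both pocket width and tree position, and distant residues, including the C-terminus, help decide the substrate.

Gather homologs with measured positive or negative defluorination results and align them end to end with your rumen proteins. Fit a random forest to the labeled enzymes' one-hot encoded variable positions. Clone eight varied proteins with high predicted probabilities and two with lower ones. Evidence for such predictions is still thin, so measure fluoride release before calling any isolate a detoxifier.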